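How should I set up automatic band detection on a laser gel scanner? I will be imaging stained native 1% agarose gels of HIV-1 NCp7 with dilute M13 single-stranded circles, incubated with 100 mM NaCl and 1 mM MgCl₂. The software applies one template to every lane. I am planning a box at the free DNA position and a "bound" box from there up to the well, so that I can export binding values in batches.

Extend the detection region ahead of free DNA, and assign the fast band as your shift. NCp7 compacts these circles, increasing their mobility up to saturation at roughly one protein per 8–10 nucleotides, so let the software follow the moving peak.

Your proposed "bound" box would miss those complexes and collect aggregates, which form in a separate, slower step. Export that region as aggregation. If it fills up, avoid excess protein and dilute both components together at one NCp7 per 10 nucleotides, keeping your salt and magnesium unchanged.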